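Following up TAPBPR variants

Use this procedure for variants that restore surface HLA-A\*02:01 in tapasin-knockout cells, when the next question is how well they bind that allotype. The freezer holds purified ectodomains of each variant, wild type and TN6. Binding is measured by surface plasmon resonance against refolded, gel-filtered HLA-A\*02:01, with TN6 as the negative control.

1. Check what TAPBPR will encounter. TN6 misleads when expressed in cells with its native anchor, where it still rescues HLA-A2, probably by chaperoning nascent chains. This chip presents already folded MHC-I, so keep TN6 as the negative.
2. Inject matching concentration series of all ectodomains, so that responses are comparable.
3. Subtract reference-channel and buffer signals to remove background.
4. Confirm that wild type binds and TN6 barely responds, which supports specificity.
5. Fit the binding curves and report affinities as usual, since intracellular chaperoning cannot contribute.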